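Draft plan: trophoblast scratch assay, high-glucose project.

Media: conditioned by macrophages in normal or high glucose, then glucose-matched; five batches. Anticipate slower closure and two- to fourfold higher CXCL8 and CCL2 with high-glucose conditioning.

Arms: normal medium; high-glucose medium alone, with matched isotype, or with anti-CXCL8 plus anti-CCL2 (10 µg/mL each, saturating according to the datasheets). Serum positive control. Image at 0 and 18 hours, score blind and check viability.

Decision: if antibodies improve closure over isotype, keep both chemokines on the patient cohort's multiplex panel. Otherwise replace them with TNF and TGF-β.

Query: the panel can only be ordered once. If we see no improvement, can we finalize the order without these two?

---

The decision depends on whether a lack of improvement would really show that these chemokines don't matter. Glucose matching deals with direct glucose effects, the isotype covers nonspecific antibody effects, and viability and blind scoring cover other obvious artefacts. Datasheet saturation isn't guaranteed in macrophage medium, but 10 µg/mL provides roughly 130 nM of binding sites, against about 12 nM for even 100 ng/mL of CXCL8. Incomplete neutralisation is possible, though it isn't my main concern.

What happens if the antibodies work perfectly? They remove the extra chemokine induced by glucose, but also the baseline amount from the macrophages and whatever the trophoblasts secrete during the 18 hours. That matters because CXCL8 generally promotes trophoblast migration, and CCL2 can support it too. You would be comparing an excess with almost none, when the question is whether returning to normal levels restores closure.

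If normal levels help and excess impairs movement, for example by desensitising receptors, both conditions could close slowly and look identical. Alternatively, the raised chemokines could be partly offsetting another inhibitor, so blocking them would leave closure unchanged or worse. Blocking both together could also conceal opposing effects. Your serum control shows that the cells can move, but separates none of these possibilities, and there is no antibody arm in normal conditioned medium to expose a baseline requirement.

So no, I wouldn't drop them on that result. I think there is a substantial chance of seeing no rescue even if they are involved, although I can't say that they cause the slowing. Before ordering, add the antibody pair and isotype to normal conditioned medium, and separately spike that medium with the chemokines to the measured high-glucose levels. If neither changes closure, replacing them is reasonable as far as migration goes. If the order cannot wait, keep both.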